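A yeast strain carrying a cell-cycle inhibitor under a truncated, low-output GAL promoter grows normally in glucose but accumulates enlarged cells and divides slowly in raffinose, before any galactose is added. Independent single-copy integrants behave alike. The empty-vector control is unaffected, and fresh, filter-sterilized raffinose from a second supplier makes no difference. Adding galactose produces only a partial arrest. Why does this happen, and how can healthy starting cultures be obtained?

The likeliest cause is leaky expression from the truncated promoter. Glucose actively represses GAL promoters, whereas in raffinose silence depends on Gal80 inhibiting Gal4. Full Gal80 repression needs two adjacent Gal4 sites, and truncations such as GALL break that pair, which is probably why they can leak more despite much lower induced output. That would explain both the slow growth and the incomplete arrest, although sick precultures may also select for poor responders. The controls argue against contaminated raffinose or an integration accident.

To obtain healthy cultures:

1. For a lasting fix, rebuild with single-copy, full-length GAL1, which should be both tighter in raffinose and stronger in galactose. If this also leaks, shorten the time in raffinose or destabilize the inhibitor. An estradiol-inducible system such as Z3EV works in glucose, but can leak more than either GAL promoter.
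2. Meanwhile, return to the frozen stock and keep cells in 2% glucose. Wash twice in sugar-free medium and transfer to galactose, accepting an induction lag that can last hours.
3. For a shorter lag, try 2% raffinose with 0.1% glucose, keeping cultures dilute so that the glucose does not run out, and wash before inducing.

Confirm the leak by measuring inhibitor transcript in glucose, raffinose and galactose, ideally beside a full-length GAL1 construct. A single-copy fluorescent reporter also works, provided it has no degron, which would hide weak leak. Before each experiment, check that cell size and doubling time match the empty-vector control. If healthy cultures still arrest only partially, induced output is too low and a stronger promoter is needed.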